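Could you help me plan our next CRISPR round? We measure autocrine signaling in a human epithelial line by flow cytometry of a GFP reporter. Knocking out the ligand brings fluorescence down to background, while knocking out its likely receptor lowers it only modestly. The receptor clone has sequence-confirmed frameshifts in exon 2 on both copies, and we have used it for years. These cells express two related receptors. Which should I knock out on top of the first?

Partial signal loss like this can arise when a frameshifted gene still makes working protein through exon skipping or a downstream start. A double knockout would leave that unresolved. First blot your clone beside parental cells, using antibodies that can detect shorter products. If protein remains or the blot is inconclusive, delete the coding region and verify protein loss. Run that line, your current clone, the ligand knockout and parental cells through the cytometer together. Pursue the related receptors only if the verified null still signals more than the ligand knockout.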